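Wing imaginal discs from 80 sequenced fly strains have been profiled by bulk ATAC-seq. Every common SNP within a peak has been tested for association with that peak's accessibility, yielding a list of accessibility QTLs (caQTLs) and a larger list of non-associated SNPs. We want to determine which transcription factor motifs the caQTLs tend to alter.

Bulk peaks combine several cell types' regions. If one type's regions contain a share w of caQTLs, with excess motif disruption e, and other regions contribute none, pooling leaves roughly w × e. Restricting to those regions makes w = 1. Controls need the same restriction, or local motif abundance masquerades as excess.

Therefore, define region sets from an independent, stage-matched single-cell ATAC atlas. Within each, compare disruption at caQTLs and non-associated SNPs using Fisher's exact test, correcting across motifs and sets. Retain the pooled test for broadly active factors.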